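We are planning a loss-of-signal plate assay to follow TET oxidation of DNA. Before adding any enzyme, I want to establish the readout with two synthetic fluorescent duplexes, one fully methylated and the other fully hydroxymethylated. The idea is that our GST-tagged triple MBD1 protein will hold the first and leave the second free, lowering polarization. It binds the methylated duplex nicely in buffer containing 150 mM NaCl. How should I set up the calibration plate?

Binding to one duplex does not show that the protein rejects the other. Triple MBD1 is essentially unselective at 150 mM NaCl, most likely because the repeats reinforce nonspecific charge interactions. Whether competitor DNA would cure this is untested.

Begin with 300 mM NaCl, 0.5 µM protein and 10–20 nM duplex in 20 mM HEPES, pH 7.4. Those amounts suit your pair. Distinguishing fully methylated from hemimethylated DNA instead calls for 400 mM and 1.5 µM.

Experience elsewhere is mixed, so verify the choice before calibrating. Run protein curves up to several micromolar on both duplexes at 150, 225, 300 and 400 mM NaCl. Fit the two dissociation constants at each level, and keep a level where their ratio is large and methylated DNA still nearly saturates. Use protein near the square root of their product.

Then fill the plate with blends containing 0, 25, 50, 75 and 100% methylated duplex at constant total DNA. Wait 10–15 minutes and confirm that polarization falls linearly as the hydroxymethylated share rises.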